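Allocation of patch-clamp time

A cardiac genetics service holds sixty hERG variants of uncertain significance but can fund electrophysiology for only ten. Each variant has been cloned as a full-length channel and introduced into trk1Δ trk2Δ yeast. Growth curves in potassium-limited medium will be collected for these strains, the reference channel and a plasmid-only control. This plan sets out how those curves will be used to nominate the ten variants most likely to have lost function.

The shortlist is meaningful only if the reference channel outgrows the plasmid-only control. At 1 mM KCl or below, where efficient uptake proteins are usually tested, neither should grow, and we would be ranking noise. hERG gives only modest help with uptake, probably because yeast's voltage keeps it largely shut. Rescue is expected at roughly 5–10 mM, immediately below the host's own growth threshold.

The first stage locates that threshold. Both controls will be expanded in 100 mM KCl, washed well and diluted to OD 0.05 in the screening medium, with inducer and a pH 6.0 buffer containing no potassium. That exact base matters, since its ammonium and residual potassium can shift the answer. We will add 0, 1, 2, 5, 7.5, 10, 15, 20, 30 or 100 mM KCl and read for four to five days at room temperature, avoiding 30°C unless rescue is verified there.

The second stage sets the condition. We will regress ln(blank-corrected OD) on time and subtract the plasmid-only slope from the reference slope. The largest consistent gap with an essentially flat plasmid-only curve determines the concentration. Until then, planning assumes 7.5 mM. Two stalled controls that grow at 100 mM call for more potassium, and two growing controls call for less. Ordinary yeast is no check, as it thrives on trace amounts.

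The third stage produces the ranking. Each variant's rate will be placed on a scale from plasmid-only (zero) to reference (one). Strains that also struggle at 100 mM will be set aside as possibly toxic or unhealthy. Up to ten of the remainder with clearly reduced scores will go forward.

Laboratories disagree on how well this rescue works, and its ability to separate patient variants is unestablished. We will therefore release nominations only after confirming that our reference rescues and a known inactive allele does not. The scores will not constitute clinical classifications.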